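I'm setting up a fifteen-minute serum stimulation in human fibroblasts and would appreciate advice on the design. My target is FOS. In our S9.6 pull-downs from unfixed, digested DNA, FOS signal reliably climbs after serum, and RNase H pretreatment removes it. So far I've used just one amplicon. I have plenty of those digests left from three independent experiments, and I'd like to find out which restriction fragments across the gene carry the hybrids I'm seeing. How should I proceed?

Stay with DRIP and use the digests you have. With a gene activated this quickly, the concern is a false negative: its hybrids may not last through DNA preparation, even when a control locus looks fine. That would be a reason to fix the cells and pull down tagged RNase H1. But you see an induced, RNase H-sensitive signal at FOS itself, so the hybrids you want to locate are reaching the antibody.

First, mark your enzymes' cut sites across the gene and its flanks. Design one primer pair within each fragment, check its efficiency, and verify complete digestion, since uncut DNA would carry neighboring fragments down together.

Next, repeat the S9.6 precipitation on starved and stimulated samples, each with an RNase H-treated partner. Plot percent input against position separately for the three experiments. Assign hybrids to fragments where recovery consistently increases with serum and is abolished by the enzyme.

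Your resolution is the fragment length. If one piece spans most of FOS, add another restriction enzyme before the pull-down.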